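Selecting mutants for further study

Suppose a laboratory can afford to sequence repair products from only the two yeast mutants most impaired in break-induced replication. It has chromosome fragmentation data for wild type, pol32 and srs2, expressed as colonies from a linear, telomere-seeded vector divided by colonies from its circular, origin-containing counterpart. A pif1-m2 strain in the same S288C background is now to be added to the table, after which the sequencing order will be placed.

A ranking is meaningful only if its denominator behaves alike in every strain. The seeded circle serves in the original three, but it can yield no pif1-m2 transformants, although it requires no repair. The new entry could be undefined, or so inflated that a severe mutant is dropped from the order.

Measure competence with a CEN/ARS plasmid that has the same marker and no telomeric sequence. Split each cell preparation between 100 ng of this plasmid and 100 ng of linear vector, using dilutions chosen in a pilot. Inspect the raw counts, divide each by its fraction plated, and take the ratio of linear to control colonies.

Rebuild the whole table this way, including wild type, over at least three independent experiments. A control that transforms better lowers every ratio, so switching for pif1-m2 alone could exaggerate its defect. Choose the two lowest mutants from the new table.

The incompatibility is known for one vector, and its mechanism is untested. Including both circles in the pilot will show whether it applies.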